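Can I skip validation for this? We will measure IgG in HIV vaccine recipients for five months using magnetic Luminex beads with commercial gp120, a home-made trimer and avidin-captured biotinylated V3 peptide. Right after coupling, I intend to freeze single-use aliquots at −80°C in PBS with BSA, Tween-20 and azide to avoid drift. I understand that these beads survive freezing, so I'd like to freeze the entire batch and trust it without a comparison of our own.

Keep the freezing plan, but run the comparison. It takes two plates. What you can expect is that beads frozen for a day and thawed once will agree with refrigerated ones about as well as replicates do. That doesn't establish that your trimer and peptide will stay constant for months. You are right to be wary of the fridge, where weeks of storage can drive readings upward or downward, especially for biotinylated antigens.

Make your PBS pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, and hold back a little of each blocked bead set at 4°C. Run the first plate at 24 hours, testing both stocks against freshly thawed control serum in a triplicate titration. Suspect damage from freezing if they differ by more than the triplicates do.

Run the second at four to six weeks, and include beads coupled that day. Without them, you couldn't tell which stock had changed, or whether both had.

If the frozen beads match the fresh ones, use them for the five months, logging each antigen's control signal on every run.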